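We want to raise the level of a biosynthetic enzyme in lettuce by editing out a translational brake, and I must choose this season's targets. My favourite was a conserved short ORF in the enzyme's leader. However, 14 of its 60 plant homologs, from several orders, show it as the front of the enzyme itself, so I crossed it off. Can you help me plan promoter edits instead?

Records like those arise when alternative splicing or misannotation joins a leader ORF to the coding sequence. Even authentic repressors can look that way in about a quarter of transcripts from widely separated plants, so you may have abandoned a useful target.

Your fused fraction is 14/60, or 0.23, below the 0.3 cutoff that retains known plant regulators. That leaves its role open. Before turning to the promoter, compare reporters carrying the native leader and a frameshifted peptide with its start and stop preserved. If the mutant gives more activity per mRNA, prioritize editing the uORF.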